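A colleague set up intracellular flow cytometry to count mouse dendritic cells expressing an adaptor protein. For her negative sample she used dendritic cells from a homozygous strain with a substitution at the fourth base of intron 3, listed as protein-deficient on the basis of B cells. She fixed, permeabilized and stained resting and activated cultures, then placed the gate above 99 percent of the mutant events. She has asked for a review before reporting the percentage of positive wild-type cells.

The gate needs another control, because the cells that define it may contain the adaptor. This substitution lies outside the two nearly invariant donor positions and removes no coding sequence. Dendritic cells could make protein from it even if B cells show none. Any product retaining the epitope would raise the threshold, causing dim wild-type cells to be counted as negative.

She should expect some specific staining in both resting and activated mutants until she has tested them. First she should confirm which splice products the antibody could recognize. Then she should stain wild-type, splice-mutant and validated deletion dendritic cells in one session, under both conditions and with identical instrument settings. The deletion should set the gate for each condition.

Mutant fluorescence above the deletion's indicates residual protein. Using median intensities, the remaining fraction is roughly (mutant − deletion) / (wild type − deletion). This says nothing about the protein's length or function. If the two mutants overlap and wild type separates clearly, her original gate can stand.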